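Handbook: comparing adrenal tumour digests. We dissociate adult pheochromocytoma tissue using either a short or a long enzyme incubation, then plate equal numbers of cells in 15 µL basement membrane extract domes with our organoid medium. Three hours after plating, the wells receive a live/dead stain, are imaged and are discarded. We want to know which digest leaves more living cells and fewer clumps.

Image the domes and count what they contain. Location becomes a concern in longer cultures, because cells can leave the matrix at around one week and produce organoids outside it from about two weeks, while the cells inside later contract into a misleading dense cluster. Those cultures need whole-well scans. These wells are read at three hours, long before any of that develops.

1. Check that each dome is intact, since a torn dome may have lost cells.
2. Stain every well for the same time, so that dye penetration is comparable.
3. Take a z-stack through each dome with fixed exposure settings, because cells settle at different depths.
4. Divide live cells by live plus dead cells to obtain viability. Also report live cells per dome, because a harsh digest can destroy cells entirely.
5. Count clumps using one size threshold for both digests. Record them as aggregates, since organoids have had no time to grow.

Choose the digest that gives the most living cells with an acceptable amount of clumping.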